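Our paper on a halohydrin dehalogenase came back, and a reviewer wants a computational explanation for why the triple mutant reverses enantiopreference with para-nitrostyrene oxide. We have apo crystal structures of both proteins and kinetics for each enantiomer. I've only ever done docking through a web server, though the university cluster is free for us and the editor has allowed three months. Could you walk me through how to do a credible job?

I'd compare DFT transition states for both proteins with both enantiomers, supported by molecular dynamics. With an aryl epoxide, counting reactive poses can pick the wrong enantiomer however long you simulate, because it misses clashes and ring conjugation that develop in the transition state. The risk may be smaller with attack at the terminal carbon. Approach a computational collaborator now, since DFT takes weeks.

Start with the kinetics. Calculate the enantiomer ratio from kcat/Km, and note whether the reversal comes mainly from kcat or Km. Then spend three weeks learning GROMACS or Amber and building the four complexes. Keep the tetramer, and use a ligand-bound homologue to position the epoxide oxygen against the catalytic serine and tyrosine. Include your actual nucleophile, check that the apo halide site is properly formed, and keep the tyrosine protonated for ring opening. Have your collaborator check the setup.

Using ff14SB, GAFF2 and TIP3P water, run five independent 100 ns simulations per complex. Count frames with both catalytic hydrogen bonds intact, the nucleophile within about 3.5 Å of the attacked carbon, and an attack angle of roughly 130 to 165 degrees. Fix these criteria beforehand and report variation between replicates. If the nucleophile escapes, apply the same weak restraint throughout and disclose it.

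Meanwhile, have your collaborator build active-site clusters of 300 to 350 atoms with capped, fixed boundaries. Optimise reactants and transition states in several orientations with B3LYP-D3(BJ)/6-31G(d,p), then add zero-point and SMD solvation corrections (dielectric 4) to 6-311+G(2d,2p) energies.

Reserve the last month for analysis and writing. Check that the lower transition state matches each protein's preferred enantiomer, then inspect clashes and ring orientation. Present the explanation as qualitative, trusting each gap's direction more than its size.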